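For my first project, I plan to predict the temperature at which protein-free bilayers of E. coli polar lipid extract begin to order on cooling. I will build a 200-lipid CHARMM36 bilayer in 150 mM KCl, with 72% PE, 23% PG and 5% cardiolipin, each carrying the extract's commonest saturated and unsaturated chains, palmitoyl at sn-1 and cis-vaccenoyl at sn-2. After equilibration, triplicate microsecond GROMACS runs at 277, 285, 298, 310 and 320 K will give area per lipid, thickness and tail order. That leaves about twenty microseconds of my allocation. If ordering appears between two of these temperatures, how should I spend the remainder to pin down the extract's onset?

The obvious use of twenty microseconds is to subdivide the bracket, but first I need to know whose transition I would be refining. Going from extract to model, I keep the headgroup proportions and replace the whole chain distribution with one pairing. That drops palmitoleoyl chains, cyclopropane chains, and species with two unsaturated or two saturated tails.

For fluid-phase area or thickness, that loss might be tolerable. For ordering it matters directly, since changing a chain can move a phospholipid's transition by tens of kelvin. The extract also orders over a broad range, beginning with domains enriched in its highest-melting species. My bilayer retains the differences between headgroups, but cannot sort by chain. The omitted species pull in both directions, so I cannot assume they cancel or apply a known correction.

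The trajectories then add their own distortion. A 200-lipid patch can remain supercooled for a microsecond, and has little room or time to demix. Triplicates reveal scatter in nucleation, but could all share the same lag. Detection worries me less, because area, thickness and tail order together should reveal substantial gel formation.

Finer temperature spacing fixes neither composition nor lag. I could narrow the bracket to two kelvin and still miss the extract's onset by far more, so the remainder is better spent on a more representative membrane.

I will rebuild with a realistic mixture of molecular species, using a lipid analysis of the extract, ideally before spending the first fifteen microseconds. If those are already spent, twenty still buys duplicate two-microsecond runs at five temperatures, spread widely because the old bracket may not transfer. Starting these from half-ordered, half-fluid configurations and seeing where the ordered region persists will reduce the nucleation bias. That supports an approximate onset range, whereas refining the original bilayer carries a serious risk of giving a precise temperature for the wrong membrane.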